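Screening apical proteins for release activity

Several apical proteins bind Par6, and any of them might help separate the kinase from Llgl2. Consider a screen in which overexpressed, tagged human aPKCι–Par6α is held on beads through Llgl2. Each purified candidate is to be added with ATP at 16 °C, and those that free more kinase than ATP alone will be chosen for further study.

Such a screen has little room to detect stimulation, because ATP unaided strips most kinase from washed beads in minutes. Lower this background by preloading with 10 μM ADP and 10 mM MgCl₂, then add 100 μM ATP with each candidate. For a positive control, combine ATP with 1.4 μM Cdc42 Q61L, 100 μM GTPγS and 100 μM Crumbs3 C-terminal peptide, which completes release in about 15 minutes. Test candidates with Cdc42 too, since they might cooperate. Call hits only when this control works and the ATP-only beads keep most of their kinase.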